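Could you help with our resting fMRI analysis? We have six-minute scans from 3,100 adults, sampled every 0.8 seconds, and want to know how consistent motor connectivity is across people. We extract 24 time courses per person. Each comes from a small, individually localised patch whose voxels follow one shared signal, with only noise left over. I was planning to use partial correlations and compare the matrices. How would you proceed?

A time course represents a region well only when the region's voxels share one signal. Broad networks often fail that condition. When a decomposition such as stochastic PROFUMO covers the brain with about 25 modes, distinct subcomponents get merged, probably creating edges that vary spuriously between people. In large cohorts, that is a reason to fit 100–150 modes.

Your patches each contain a single signal plus noise. There are no hidden subcomponents for extra modes to separate, so keep your 24 time courses and go ahead as planned.

Apply your usual motion and nuisance cleaning, then standardise each time course. Estimate each adult's partial correlation matrix with light Tikhonov regularisation, trying 0.01 first. Convert the entries using z = atanh(r) and take the 276 values above the diagonal. Correlate these vectors between every pair of adults and report the mean, with a confidence interval that treats people as the sampling units.

Report agreement between the two halves of each scan too, since six minutes leaves appreciable sampling noise.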